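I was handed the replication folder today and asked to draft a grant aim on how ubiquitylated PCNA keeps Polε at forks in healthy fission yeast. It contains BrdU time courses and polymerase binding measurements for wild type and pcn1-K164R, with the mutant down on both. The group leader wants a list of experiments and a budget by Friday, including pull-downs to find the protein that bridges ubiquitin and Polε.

Before pricing pull-downs, I need evidence that there is a bridge to find. Everything here rests on a substitution that probably weakens PCNA directly. If ubiquitin held Polε in place, deleting its ligase, Rad18, should dislodge the polymerase. It does not detectably do so, and it hardly slows total synthesis. Deleting the SUMO ligase Pli1 also spares Polε binding. My preliminary-data paragraph can only claim impaired replication from a likely hypomorphic allele.

The literature is divided, so my first expense is checking this ourselves with rad18Δ, pli1Δ and rad18Δ K164R beside our existing pair. I will time entry separately from progression and assign to ubiquitylation only what rad18Δ and K164R have in common, with no added defect when combined.

I will build the aim around rad18Δ and its milder problems. That means budgeting for BrdU sequencing to detect delayed late regions, comparing strains at one quarter, one half and three quarters of total replication. I also need late-S chromatin blots for diminished PCNA and S1 digests for excess single-stranded gaps. The pull-downs can wait unless our ligase deletion actually lowers bound Polε.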